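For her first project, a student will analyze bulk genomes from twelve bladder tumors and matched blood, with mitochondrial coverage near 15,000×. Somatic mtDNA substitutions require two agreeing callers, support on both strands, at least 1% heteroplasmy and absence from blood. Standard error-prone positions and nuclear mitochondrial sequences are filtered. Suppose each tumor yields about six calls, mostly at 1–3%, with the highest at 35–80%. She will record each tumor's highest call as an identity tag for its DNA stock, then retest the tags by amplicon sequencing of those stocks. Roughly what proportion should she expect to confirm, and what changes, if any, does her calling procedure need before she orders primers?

The confirmation rate depends on which calls she retests. Most of her roughly 72 calls lie at 1–3%, where DNA damage, alignment errors and unrecognized nuclear copies of mitochondrial sequence can survive filtering. Two callers reading the same alignments can share those mistakes. However, she is retesting only the twelve highest calls, all at 35–80%, so the reliability of the low-level calls has little bearing on her result.

At 15,000×, each tag is supported by about 5,000 to 12,000 reads, with both strands represented. Random error and ordinary oxidative damage cannot plausibly produce that. A nuclear insertion missed by the filter would contribute reads on the scale of nuclear coverage, typically tens per copy, and an inherited one should also appear in blood. Systematic mapping errors large enough to give such fractions would likewise show up in the matched blood.

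An inherited heteroplasmy could occasionally be undetectable in blood yet abundant in the tumor. That would affect the label somatic, but the variant would still be in the stock and serve as a tag. Regional variation within a tumor is also irrelevant, because she is returning to the same DNA. Amplicon sequencing can shift allele fractions somewhat, but with ordinary mitochondria-specific primers it should not erase a variant at 35%, particularly when mitochondrial templates so greatly outnumber nuclear ones.

She should expect essentially all of the tags to confirm, most likely twelve of twelve. The risk of a false call at these levels is very small, and a clean amplicon lacking its tag would point first to a sample mix-up, which is what the tags are meant to catch. Her calling procedure needs no changes for this purpose, and she can order the primers.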